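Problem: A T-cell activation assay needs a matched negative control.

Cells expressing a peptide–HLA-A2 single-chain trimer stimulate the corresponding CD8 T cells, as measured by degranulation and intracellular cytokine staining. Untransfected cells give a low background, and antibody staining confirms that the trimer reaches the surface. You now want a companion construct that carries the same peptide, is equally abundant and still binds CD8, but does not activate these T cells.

Remedy: The choice of substitution matters most, and V152E is the best first candidate. It can abolish recognition by hepatitis B E183-specific CTL that tolerate other helix changes, and it can also silence an unrelated Gag-specific TCR.

Avoid relying on the familiar K66A. Hotspots transfer unreliably between peptides, and T cells respond even to impaired ligands. K66A can also depress surface expression although the peptide is covalently attached, leaving a control that is both active and mismatched in density.

1. Replace valine 152 with glutamate, counting from the first residue of the mature heavy chain. If resources allow, prepare other helix mutants in parallel.
2. Put each change in the cognate-peptide trimer and transfect transiently. A trimer that never stimulated cannot reveal lost recognition.
3. Incubate with T cells for about three hours, including wild-type and untransfected stimulators. Keep a mutant only if CD107a, IFN-γ and TNF all fall to untransfected background.
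4. Retest in stable clones with high HLA-A2 levels equal to wild type, because low expression can hide remaining activity.
5. If you assess peptide display with a TCR-like antibody, also stain an irrelevant-peptide trimer. Such antibodies can cross-react at high density.
6. Test CD8 function by placing the mutation in a nonstimulatory trimer and coexpressing a small amount of wild-type agonist. The response should exceed that to the agonist alone.

Do not fall back on D227K/T228A. This disables CD8 binding and looks silent by itself, but activation returns when nonstimulatory HLA-A2 on the same cell supplies that binding.

Limits: Support comes from two specificities in CHO cells and rests on activation, without direct binding measurements. Validate every new TCR, and do not assume other alleles behave alike. Position 152 borders the groove, so the peptide's conformation may shift. The mutant can also still enhance responses to agonist on the same cell.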